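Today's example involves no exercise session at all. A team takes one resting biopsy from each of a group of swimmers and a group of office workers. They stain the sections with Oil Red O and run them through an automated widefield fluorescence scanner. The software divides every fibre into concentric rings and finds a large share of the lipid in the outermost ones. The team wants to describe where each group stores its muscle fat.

Before believing those rings, think about what the scanner was given. Oil Red O tends to make lipid look more peripheral than BODIPY 493/503 does, perhaps because its background buries droplets while membrane lipids pick up dye. That affects a resting map of storage just as it affects a map of depletion. Scanning thousands of fibres simply repeats the distortion, and we cannot assume that it cancels between groups whose droplets may differ.

So cut more sections, fix them, and mark laminin and fibre type. Give them 20 minutes of BODIPY in darkness, with both groups represented on each slide, and image within a day. Hold the thresholds constant. Divide stained area by region area and multiply by 100, for the centre and for rims 2 and 5 µm wide. Then test the group-by-region interaction within each fibre type.

If the peripheral enrichment shrinks, suspect the original dye. Remember, though, that the case for BODIPY comes from few people, all lean men, so electron microscopy is worth using if location is your main claim.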